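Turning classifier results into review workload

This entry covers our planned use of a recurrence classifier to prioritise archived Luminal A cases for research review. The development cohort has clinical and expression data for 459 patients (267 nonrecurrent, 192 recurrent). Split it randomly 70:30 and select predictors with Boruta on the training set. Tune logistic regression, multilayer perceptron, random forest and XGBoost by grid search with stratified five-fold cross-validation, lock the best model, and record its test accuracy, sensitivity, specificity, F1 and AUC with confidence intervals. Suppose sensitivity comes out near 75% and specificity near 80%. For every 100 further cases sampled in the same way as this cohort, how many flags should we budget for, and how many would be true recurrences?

Your workload depends on the recurrence fraction and the two error rates. The cohort is 192/459, or about 42%, recurrent, so 100 similarly sampled cases should contain about 42 recurrences and 58 nonrecurrences.

If the budget proved wrong despite a clean test result, I would first suspect a different case mix, which a random split can't reveal. An archive with 10% recurrence would give about 26 flags, only seven or eight of them true. But you specify the same sampling, so 42% is the appropriate figure.

Could the smaller recurrent class have biased the model towards calling nonrecurrence? A 58:42 split is mild, leaving about 134 recurrences for training, and any such bias is already reflected in the measured sensitivity and specificity. Selection and tuning also stay within the training set, so the test estimates need no correction.

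Budget for about 43 flags per 100 cases. About 31 should be true recurrences (75% of 42) and 12 false alarms (20% of 58), giving a positive predictive value near 73%, with ten or eleven recurrences left unflagged. Individual batches could vary by roughly ten flags either way.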